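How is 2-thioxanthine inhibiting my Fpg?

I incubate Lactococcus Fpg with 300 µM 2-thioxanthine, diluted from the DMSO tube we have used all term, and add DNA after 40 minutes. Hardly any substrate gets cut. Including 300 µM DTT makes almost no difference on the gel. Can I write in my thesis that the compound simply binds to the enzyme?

Not yet. In DMSO, 2-thioxanthine can form a disulfide that oxidises Fpg's zinc finger, while the pure thione should be inactive at your dose. Equimolar DTT may only slow this, which a late endpoint hides.

Check your tube by LC-MS and test fresh, DMSO-free reduced compound. Follow zinc release at 500 nm with 5 µM enzyme and 100 µM PAR indicator, omitting EDTA. Compare blank-corrected rates with no reductant, 300 µM DTT and 1.5 mM TCEP. If zinc loss tracks inactivation and TCEP blocks both, confirm oxidation by non-reducing mass spectrometry.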